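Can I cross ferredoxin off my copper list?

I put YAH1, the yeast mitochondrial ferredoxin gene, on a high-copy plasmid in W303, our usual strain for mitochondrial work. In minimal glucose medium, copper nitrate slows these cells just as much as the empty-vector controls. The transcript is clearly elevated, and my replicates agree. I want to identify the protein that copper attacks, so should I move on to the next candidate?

Best answer: Keep it, and repeat both plasmids in BY4741, with and without copper. That strain has defective Hap1, a regulator of respiratory genes, and extra ferredoxin protects it from copper. In W303, or once HAP1 is restored, the benefit disappears, possibly because those cells already have capacity to spare. The evidence for this host effect is thin, so run both strains together. If you must stay in W303, test weakened YAH1 alleles at a dose that barely slows the wild type. Avoid antioxidant mutants, which can erase or reverse the protection.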